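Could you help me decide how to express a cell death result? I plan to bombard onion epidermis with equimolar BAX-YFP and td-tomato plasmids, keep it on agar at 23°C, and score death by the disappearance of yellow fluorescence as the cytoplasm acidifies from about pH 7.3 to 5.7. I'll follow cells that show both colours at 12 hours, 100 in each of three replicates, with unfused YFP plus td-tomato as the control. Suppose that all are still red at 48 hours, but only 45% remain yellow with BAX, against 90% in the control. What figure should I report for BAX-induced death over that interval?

The obvious figure is 50%. Of the cells you follow, 90% stay yellow without BAX and 45% with it, so survival relative to the control is 45/90, and BAX has killed half of the cells that would otherwise have survived.

You might wonder whether the yellow disappears because dying cells degrade YFP, and not because acid quenches it. That would matter if you were using the signal to measure pH. For counting deaths, a dying cell that destroys its YFP and a dying cell that quenches it both get the same, correct score. To inflate your figure, the signal would have to vanish completely from many healthy cells that were clearly yellow at 12 hours, and nothing here points to that. A fall to pH 5.7 is itself enough to quench most ordinary YFP fluorescence, while td-tomato tolerates that acidity well. Because every tracked cell is still red at 48 hours, none has dropped out of your denominator, and the control accounts for background losses from bombardment and culture.

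So the straightforward calculation holds. Report 50% BAX-induced death between 12 and 48 hours, corrected for control mortality, and give the raw losses of 55% with BAX and 10% in the control alongside it. Calculate 100 × (1 − BAX yellow fraction / control yellow fraction) for each replicate, and present the mean and spread of those three values.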